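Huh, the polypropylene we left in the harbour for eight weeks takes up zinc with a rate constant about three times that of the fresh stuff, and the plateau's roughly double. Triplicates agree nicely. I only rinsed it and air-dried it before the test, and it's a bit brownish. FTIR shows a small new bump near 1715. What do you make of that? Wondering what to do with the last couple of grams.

Most likely you're measuring a coating of biofilm with iron and manganese oxides. It would survive rinsing, look brown and provide readily accessible zinc binding sites, explaining the higher plateau and possibly faster uptake. Oxidation of the polypropylene comes second. The 1715 band fits that, but acids in the fouling absorb there too, so it doesn't settle the matter.

Check the threefold rate before spending any material. If it came from an exponential forced through zero, fast early uptake can inflate k differently for each material, however well triplicates agree. Refit both with q = qe − (qe − q0)exp(−kt), leaving q0 free and omitting (0,0). If q0 is negligible and the constants hold, fine. Otherwise the difference may shrink or even reverse, so compare k and the plateau separately.

I'd use the remainder to strip the coating and see whether the effect goes with it.

1. Start with FTIR on several pieces, since it costs no material. Amide bands near 1650 and 1540 indicate biofilm, and a broad band near 1030 suggests polysaccharide or silt.
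2. Keep 0.5 g dry and dark as a reserve, and split the rest into three equal portions. Leave one untreated.
3. Treat the second with about 10% hydrogen peroxide overnight at room temperature to remove most of the organic matter. This can also attack manganese oxides, so the separation won't be perfect.
4. Give the third the same treatment, followed by a few hours in 0.1 M hydroxylamine hydrochloride at pH 2 and then 1 M hydrochloric acid overnight. Analyse the washes for iron, manganese and zinc.
5. Put fresh polypropylene through the same treatments, to catch any changes caused by cleaning. Rinse everything until the pH is steady, as leftover acid suppresses zinc uptake.
6. Repeat the FTIR, then measure uptake at one early time and at the plateau, in triplicate. Scale down to about 50 mg per bottle at your original solid to liquid ratio, and include zinc-free blanks, because harbour material may release its own.

A large drop after peroxide points mainly to biofilm, and a further drop after acid points to mineral deposits. If both the extra uptake and the 1715 band survive, the polymer itself has probably oxidised. Should the results be ambiguous, use a few reserved pieces for SEM-EDS. Either way, your higher plateau stands for harbour-exposed, air-dried plastic, though a wet biofilm may behave differently.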